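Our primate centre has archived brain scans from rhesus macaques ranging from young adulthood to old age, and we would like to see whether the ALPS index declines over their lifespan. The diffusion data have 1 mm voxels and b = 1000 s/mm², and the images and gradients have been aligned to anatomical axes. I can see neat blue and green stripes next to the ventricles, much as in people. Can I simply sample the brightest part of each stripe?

Brightness and hue won't tell you whether a stripe contains only one tract. Macaques, like people, have callosal fibres spreading sideways through this region. Where they form a minority, the voxel keeps its colour and much of its FA, yet Dxx rises and takes ALPS with it. If those fibres deteriorate with age, you could see a decline that has nothing to do with perivascular spaces.

The essential preparation is to make them visible. Calculate λ2/λ3, the intermediate tensor eigenvalue over the lowest, and turn voxels exceeding 1.8 black on a duplicate colour map. A second fibre direction tends to lift λ2 above λ3, which is why this works. The cutoff rests on limited human evidence, so pilot it in a few young and old animals. Known crossings in the centrum semiovale should darken while coherent tracts remain. Settle the value before examining age trends.

Next, conceal each animal's identity and age. Use both maps to pick the slice at the ventricle bodies with the cleanest division between projection and association stripes. Working on the duplicate, sample each stripe bilaterally, moving off any blackened voxel or lesion. The human ROI is 2 × 2 voxels at 2 mm. Try 2 × 2 of your smaller voxels, confirm that this fits within the stripes, and keep the size constant.

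For each hemisphere, divide the summed Dxx of the two ROIs by projection Dyy plus association Dzz. Separately, repeat the placement using only the original map, and present both age slopes. Screened values will probably be lower and less dispersed, and a flatter slope would suggest a contribution from fibre arrangement.

A drop alone doesn't prove you removed bias, since λ2/λ3 is so similar to ALPS that true perivascular signal can be excluded too. Weak crossings and those under roughly 50° will also remain. Avoid describing either result as glymphatic function.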